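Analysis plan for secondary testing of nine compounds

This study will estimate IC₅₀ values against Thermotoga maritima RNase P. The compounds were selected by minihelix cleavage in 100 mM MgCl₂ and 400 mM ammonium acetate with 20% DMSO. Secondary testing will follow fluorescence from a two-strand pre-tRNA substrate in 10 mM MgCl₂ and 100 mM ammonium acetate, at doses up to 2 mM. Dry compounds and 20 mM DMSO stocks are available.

The conventional choice would be to dilute the existing stocks and normalize to vehicle. That requires 10% DMSO (100 × top dose / stock concentration), which could largely disable this assay without showing in normalized curves. A tolerance near 30% with a minihelix and plentiful ions can shrink to about 2% under our secondary conditions.

As this limit may not generalize, we will first measure initial rates in the secondary assay at 0, 0.5, 1, 2, 5 and 10% DMSO. We will accept levels giving 0.9 to 1.1 times the solvent-free rate. If 10% passes, the stocks will be retained.

A 2% limit would demand 100 mM stocks, so our fallback is fresh solid in PEG 200 at 10% final, provided the compounds remain soluble and PEG passes the same test.

Fits will use only linear-phase rates in the chosen solvent, and each plate will report its ratio of vehicle to solvent-free activity. Hits will require confirmation by denaturing gel, direct binding and substrate displacement, with a check for substrate RNA binding. Agreement with screening potency will not be required.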